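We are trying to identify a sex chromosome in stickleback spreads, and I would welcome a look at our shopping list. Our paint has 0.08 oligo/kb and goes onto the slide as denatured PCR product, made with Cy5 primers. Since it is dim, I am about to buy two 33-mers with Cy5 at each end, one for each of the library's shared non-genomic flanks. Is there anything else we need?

Add the reverse complements of those two secondaries, also with Cy5 at each end. Your probe's two strands both land on the chromosome, and each needs its own pair. Buying only two forfeits 40% of the theoretical signal. Complementary secondaries can pair in the tube, but you should still come out ahead. Premix all four at 10 µM, denature about 1 µL with your probe in hybridization mix, and incubate on the denatured slide overnight at 37°C. Support comes from plant chromosomes, so confirm in your fish that four beat two at equal exposure.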